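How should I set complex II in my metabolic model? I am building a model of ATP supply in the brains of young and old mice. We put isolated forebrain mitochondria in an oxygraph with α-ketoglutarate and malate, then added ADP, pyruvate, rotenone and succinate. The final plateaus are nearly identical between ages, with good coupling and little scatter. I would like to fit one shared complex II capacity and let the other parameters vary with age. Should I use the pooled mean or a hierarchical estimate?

Best answer: Hold off on sharing that parameter, because these plateaus cannot establish equal capacity. Both ages may have been inhibited.

The α-ketoglutarate is still in the chamber when succinate arrives. Rotenone limits oxaloacetate formation from malate, but it does not stop aspartate aminotransferase:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Oxaloacetate strongly inhibits complex II. Glutamate removes it, while α-ketoglutarate favours its formation. In brain mitochondria, your starting mixture can cost two fifths or more of the succinate rate and conceal a group difference of around a fifth, however clean the traces look.

Get the model's input this way:

1. Most importantly, repeat with 10 mM glutamate and 2 mM malate, leaving out α-ketoglutarate.
2. Add 2 mM ADP and 10 mM pyruvate, and record the complex I-linked rate.
3. Add about 1.5 µM rotenone, then 10 mM succinate, and record the plateau. Titrate to confirm that the doses suffice.
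4. Add atractyloside for the non-phosphorylating rate.
5. Run your original mixture separately on each preparation. Calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and see whether the age difference depends on the mixture.
6. Confirm with another glutamate protocol, such as succinate before rotenone.

Fit the absolute rates obtained with glutamate, since control ratios can stay level when both of their components fall. A succinate-specific deficit should spare complex I-linked and complex IV rates and raise the ratio of complex I-linked to complex II-linked respiration. If your parameter represents the enzyme itself, you also need a direct assay.

Do not multiply the old rates by a correction factor, as suppression may vary with age. The evidence for its size is narrow and the mechanism is inferred, which makes step 5 worthwhile. If the ages still agree with glutamate, a shared parameter becomes defensible. Until then, label the rates with their substrates and note that inhibition may have masked a difference.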